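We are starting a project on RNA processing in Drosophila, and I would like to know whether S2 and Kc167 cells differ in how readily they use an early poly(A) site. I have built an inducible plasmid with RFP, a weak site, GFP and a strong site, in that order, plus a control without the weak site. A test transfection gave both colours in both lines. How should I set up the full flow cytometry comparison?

Put the reporter into the genome before you compare the lines. A transient reporter can glow brightly and rank sites correctly while understating a real difference between cell types. The reason is unknown, so you cannot count on using less DNA or matching brightness to fix it.

Move each construct between piggyBac repeats with a selection marker, and co-transfect it with transposase driven by a promoter active in fly cells. Establish three separate polyclonal pools for each construct in each line, which averages over insertion sites. Select for at least two weeks. Passage an unselected culture without transposase alongside, and wait until inducing it gives no fluorescence.

Then induce all pools together and measure once a pilot time course shows a steady ratio. Score each pool as its median log2(RFP/GFP) in RFP-positive cells minus the same line's control value. The line with the higher score uses the early site more.

This advice rests on very few cell lines and may not carry over to flies. Check the direction by RT-qPCR of short and long isoforms from several native genes, including some with intronic sites.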